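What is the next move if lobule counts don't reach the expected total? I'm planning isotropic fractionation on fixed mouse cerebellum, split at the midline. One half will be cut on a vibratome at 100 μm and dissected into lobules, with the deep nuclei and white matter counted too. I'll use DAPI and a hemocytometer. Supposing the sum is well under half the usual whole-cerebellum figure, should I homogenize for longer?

Best answer: Look first at the number of pieces between your specimen and your tube. Any procedure that cuts and moves material over and over can leak a little each time, and the leaks mount up while the collection still looks complete.

Thin cerebellar slices divided by lobule mean a lot of cutting and moving. If nuclei are left behind there, longer grinding can't retrieve them, and you would spend tissue adjusting the wrong step.

The precedent is fixed mouse cortex, where sectioned and microdissected regions can total 25-30% less than intact tissue, even without washes or visibly missing scraps. Cumulative handling loss is the probable explanation. Its correction, around 1.4, isn't established for cerebellum or for 100 μm slices.

So test it directly. Homogenize the opposite half without sectioning, taking care that the midline cut is true and the peduncles are trimmed alike. If subdivision is at fault, that half should give the higher count. Divide it by the sum from the sliced half, and see whether the factor is similar across mice. Then, assuming proportional loss throughout, multiply each mouse's regional counts by its own factor before averaging.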